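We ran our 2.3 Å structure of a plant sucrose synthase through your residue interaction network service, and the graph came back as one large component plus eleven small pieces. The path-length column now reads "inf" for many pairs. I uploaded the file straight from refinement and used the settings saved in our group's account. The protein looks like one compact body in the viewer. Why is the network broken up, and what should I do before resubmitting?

My best bet is that waters, ions or ligands from the refinement file were counted as nodes and formed little islands. The "inf" just means that no path joins a pair. I can't see your file or saved settings, so start by listing the members of the eleven pieces.

If they are waters or other small molecules, resubmit a protein-only copy, retaining functional ligands only if you want them in the network.

If they are ordinary surface residues, the saved settings are probably too strict, such as a short cutoff, hydrogen bonds only, or excluded sequence neighbours. Try all contacts between heavy atoms within 4.5 Å, or C-alpha atoms within 8 Å, with sequence neighbours included. Check that a heavy-atom cutoff hasn't been applied to C-alphas.

If they are short stretches beside unmodelled loops, or residues with truncated side chains, inspect the density. Leave unsupported parts unbuilt and report those fragments as excluded.

Before resubmitting, keep one alternate conformation and generate the biological assembly, normally a tetramer for sucrose synthase, with unique chain IDs. You should then get essentially one component. If a few stragglers remain, calculate path lengths on the largest component, or use global efficiency, which handles disconnected pairs. Don't replace "inf" with zero, as that makes those pairs look closest.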